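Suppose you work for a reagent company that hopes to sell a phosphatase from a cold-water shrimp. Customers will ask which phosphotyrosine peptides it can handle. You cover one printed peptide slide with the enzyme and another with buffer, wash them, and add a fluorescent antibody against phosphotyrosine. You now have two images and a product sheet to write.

Most of you would divide one image by the other and list whatever faded. But an antibody also misses a phosphate hidden under bound enzyme. Even a dead enzyme can erase spots, sometimes more than the working one. So ask three questions. Does fading require catalysis? Compare an inactive mutant at matched concentration, remembering that it may trap true substrates. Is protein left on the spots? Look with an antibody against the enzyme. Does product appear? Follow soluble peptides by HPLC. Answer those before you print the word "substrate."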